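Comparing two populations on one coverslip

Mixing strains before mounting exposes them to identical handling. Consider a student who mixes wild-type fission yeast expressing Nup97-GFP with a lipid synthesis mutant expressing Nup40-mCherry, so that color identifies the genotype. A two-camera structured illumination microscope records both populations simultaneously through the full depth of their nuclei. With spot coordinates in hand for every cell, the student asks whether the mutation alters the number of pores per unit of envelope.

A pore count reflects the marker as well as the nucleus. Two tagged nucleoporins can disagree reproducibly in otherwise identical cells, and choosing equally bright members of one subcomplex does not prevent it. Sharing a coverslip therefore leaves genotype confounded with label.

The student should give both strains Nup97-GFP and distinguish them by a separate feature, such as a cell wall stain. In each independent mixture, spots are counted with fixed settings in cells of matching cycle stage, and counts are divided by convex hull area, provided the nuclei are not lobed. The quantity to report across mixtures is:

Relative density = density of a nucleus / mean wild-type density in the same mixture.

Nup40-mCherry can provide confirmation once it has its own replicated wild-type baseline, acquired beside the green strain. It is the mutant-to-control ratios that should then be compared, because trends carry across markers better than totals do. The disagreement is unexplained and its documentation is slight, so the paired wild types are the best guide to its direction and size.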